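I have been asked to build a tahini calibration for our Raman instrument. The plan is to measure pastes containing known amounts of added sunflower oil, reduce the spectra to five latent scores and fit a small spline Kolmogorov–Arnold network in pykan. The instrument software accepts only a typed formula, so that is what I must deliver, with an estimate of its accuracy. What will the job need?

Most people would fix the seed, convert once and type in the result. But with infrared spectra of tahini, pykan 0.2.8 can give anything from an excellent equation to a useless one at the same seed, despite an unchanging network score. Whether Raman data do this is open, and repeating the pipeline will tell me.

I'll schedule ten seeds and about six reruns at each of three, making sure these cover the seed I deliver. Every equation gets its own file straight away. My summary will count failures and keep rerun scatter apart from seed-to-seed scatter.

Each equation needs two validation scores. One is R² against added oil. The other is fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², where e comes from the equation and n from its network. I'll drop anything with fidelity under 0.5 and choose among the rest on both scores, leaving the test pastes until afterwards.

If reruns match, I'll hand over the chosen equation with its seed. If they don't, I'll try converting from a single checkpoint with all random generators reset, and hand over the best validated equation with instructions to load it from its saved file.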